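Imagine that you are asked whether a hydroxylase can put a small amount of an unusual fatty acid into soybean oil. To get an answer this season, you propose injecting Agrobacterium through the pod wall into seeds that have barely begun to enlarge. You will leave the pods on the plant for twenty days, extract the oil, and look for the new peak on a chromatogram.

Notice that very young seeds must live for twenty days after being injected. Anyone who works on castor would stop you there. In variety IN15, at 26°C with strain AGL1, injection 20–30 days after pollination causes nearly all seeds to abort over that interval. Castor workers should wait until about 40 days, and still expect to lose at least half.

Soybean keeps a different calendar, so take this as a reason to check. Tag flowers, and give young and mid-filling seeds the full injection, medium alone or nothing. Follow survival for the whole twenty days, because five-day survival can be deceptive. Pick a stage that survives and is still making oil, and divide your required sample number by survival times the fraction expressing.

Now consider your peak. In castor expressing glycinin-driven LfKCS, an early increase in a trace fatty acid can fade away by day twenty. Your hydroxylase may differ, but one chromatogram cannot tell you. So establish the stage first, then confirm expression and sample at five, ten and twenty days beside age-matched empty-vector seeds.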